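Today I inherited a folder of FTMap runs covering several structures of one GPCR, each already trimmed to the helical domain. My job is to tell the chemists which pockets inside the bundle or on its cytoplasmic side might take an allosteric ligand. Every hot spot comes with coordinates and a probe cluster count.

I mustn't filter at 16 clusters. That benchmark belongs to soluble proteins, and even interior GPCR allosteric pockets can bind potent ligands at 7 to 13. Instead I'll add FTSite runs and keep anything that either program puts in its top three for any structure. Before rejecting a cavity, I'll sum its hot spots within about 5 Å of each other and rerank it. Summing has little evidence behind it, so I'll try it on receptors with known modulators. Once I've flagged orthosteric and lipid sites, the remainder are candidates to test.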